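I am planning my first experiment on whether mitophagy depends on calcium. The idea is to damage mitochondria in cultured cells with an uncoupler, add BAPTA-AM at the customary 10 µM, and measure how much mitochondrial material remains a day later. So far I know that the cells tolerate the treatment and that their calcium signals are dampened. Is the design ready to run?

Settle the concentration first. Even in surviving cells, 10 µM can slow autophagy as a whole, so leftover mitochondria would prove nothing specific.

Compare 0, 2.5, 5 and 10 µM, both with and without uncoupler. Split each condition into wells with or without 200 nM bafilomycin A1 for two hours. Their difference in normalized LC3-II is the flux. Measure clearance where flux resembles vehicle. Try 5 µM first, although support for it is limited to Parkin-expressing RPE1 cells. If clearance falls only when flux does, chelation cannot answer your question.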